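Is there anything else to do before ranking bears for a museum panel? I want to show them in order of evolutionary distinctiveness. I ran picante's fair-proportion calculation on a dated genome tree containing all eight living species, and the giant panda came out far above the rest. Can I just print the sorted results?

Sorting the column is the natural first move, and here it is correct. Trouble arises when a table includes imputed scores for species missing from its tree, since these can run high or low depending on the method. Experience with that varies, so check by recalculating if you ever use such a table. Your tree contains all eight bears, which means nothing was filled in. The panda scores highly because it sits alone on a long branch. Print the ranking and cite the tree.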